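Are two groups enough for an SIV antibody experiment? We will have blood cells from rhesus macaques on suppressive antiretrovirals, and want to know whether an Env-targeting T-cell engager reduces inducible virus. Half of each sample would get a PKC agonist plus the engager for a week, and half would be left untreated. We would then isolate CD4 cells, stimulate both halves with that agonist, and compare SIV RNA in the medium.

A response to a second stimulation can be lowered by the first stimulation alone. In blood cells from people on suppressive HIV therapy, indolactam pretreatment does this in around half of donors, with no killing agent present. Whether your macaque cells will follow suit is something to check, because your two groups would credit any such fall to the engager. Using agonist plus a control engager as the comparator fixes that attribution, but would not tell you that the baseline had sunk.

I would do it this way.

1. Divide each animal's cells into replicate cultures given vehicle, agonist alone, agonist plus an irrelevant-target engager, or agonist plus your engager. Match the engager concentrations and keep antiretrovirals present throughout.
2. After seven days, purify CD4 cells and stimulate every arm, vehicle included, with the same agonist at the same dose. Measure supernatant SIV RNA three days later.
3. Compare agonist alone with vehicle in each animal. Do this in every run, since an animal will not necessarily behave the same way at its next bleed.
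4. Before looking at your engager, decide whether the control-engager arm leaves room to see the effect you expect. If you expect a halving, half of that signal must be distinguishable from the whole, given your quantification limit and replicate scatter. This step determines what a negative result is worth.
5. Report active versus control for all animals, grouped by whether the agonist alone reduced RNA.

If the control is too faint or erratic, call a null inconclusive and try more cells or replicates, which could recover enough precision. If the control is adequate, the comparison holds even when the baseline has dropped, though RNA alone neither proves nor excludes killing. For those animals, accept it as your engager's added effect on inducible SIV RNA under this regimen.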